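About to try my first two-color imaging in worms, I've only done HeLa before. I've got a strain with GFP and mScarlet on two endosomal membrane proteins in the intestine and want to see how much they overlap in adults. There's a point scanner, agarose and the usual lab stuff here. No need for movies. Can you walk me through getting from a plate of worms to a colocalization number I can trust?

I'd image immobilized day 1 adults with sequential scanning and calculate Pearson's coefficient per worm. The big difference from HeLa is autofluorescent gut granules, which appear in both channels and fake colocalization. You can mask them in live worms or nearly eliminate their green and red glow by heat fixation.

- Pick L4s the day before and keep them fed at 20°C. Include untagged N2 for autofluorescence and, ideally, single-color strains for bleed-through.
- If both proteins are membrane-anchored, try fixing some, including N2. Add about 1 mL of 95°C water to rinsed worms without levamisole, try a few seconds to a minute, cool promptly and mount in buffer. Anchored reporters generally survive, but endosomal ones may not, so check brightness, pattern and granule-free overlap against live siblings. Image peripheral membrane proteins, such as EEA-1, live.
- For live imaging, mount 10 to 15 worms in about 5 µL of 10 mM levamisole in M9 on a fresh 3 to 5% agarose pad, under a #1.5 coverslip. Wait 5 to 10 minutes and finish within about 30. If they twitch, try 10% pads with 0.1 µm polystyrene beads. Avoid azide, which disrupts trafficking.
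- Use a 60x or 63x water or oil objective, a 1 Airy unit pinhole and 80 to 100 nm pixels. Image the same region each time, such as the anterior intestine, on the side nearest the coverslip.
- Excite at 488 and 561 nm, collecting roughly 500 to 540 and 580 to 630 nm. Switch by line so endosomes can't move between colors. In live worms, add a 405 nm channel to identify gut granules, and check on N2 that it catches them. Avoid saturation and keep settings fixed.
- Image multicolor beads to measure and correct channel offset.
- In Fiji, subtract background, outline the intestinal cytoplasm, and exclude the lumen, nuclei and granules. Run Coloc 2 or JACoP on single planes, never projections. Add Manders' coefficients, with a consistent threshold rule, for the fraction of each signal that overlaps.

Aim for 10 to 15 worms on each of three days, treating each worm as one measurement. To estimate chance overlap, shift one channel by a couple of microns within the cytoplasm and reanalyze. The correlation should drop sharply.

If your endosomes appear as rings or adjacent patches, segment them and report the fraction carrying both markers, since Pearson's can be low for proteins in different domains of one endosome.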